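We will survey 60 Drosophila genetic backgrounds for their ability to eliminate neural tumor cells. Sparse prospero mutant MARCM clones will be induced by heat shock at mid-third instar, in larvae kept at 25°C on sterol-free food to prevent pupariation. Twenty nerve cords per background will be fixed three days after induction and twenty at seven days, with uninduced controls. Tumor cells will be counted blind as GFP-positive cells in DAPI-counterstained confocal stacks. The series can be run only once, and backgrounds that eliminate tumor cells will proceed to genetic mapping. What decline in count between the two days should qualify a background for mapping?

Before choosing a cutoff, we need to know what a falling count would mean. A MARCM cell is counted only while GAL4 keeps driving enough UAS-GFP to see. It drops out if it dies, but also if it survives and turns down the driver or silences the reporter. DAPI shows the nucleus either way and cannot tell us that an unlabeled cell once belonged to a clone.

Some other problems are manageable. Uninduced controls reveal spontaneous labeling, and blinding handles scorer bias. Differences in induction efficiency largely cancel when we compare days within a background, with twenty cords per day giving us an estimate of the noise. Lingering GAL80 would mainly depress the early count, working against an apparent decline.

Loss of label is not covered. By day seven, these larvae have spent days beyond their normal larval life under sterol deprivation and abnormal hormone signaling, and we have no evidence that expression stays stable in their tumors. Driver activity and transgene silencing can also vary with genetic background. A background that switches GFP off could therefore give a large, reproducible, even complete decline while its cords remain full of tumor. A stricter threshold would favor that background, and we could go on to map a modifier of reporter expression. With only one run, the distinction has to be built into these specimens.

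Fortunately, prospero mutant tumors consist of neuroblast-like cells expressing Deadpan and Miranda, in masses readily distinguished from normal, scattered neuroblasts. Persistent masses without GFP would expose label loss directly.

No decline in GFP counts alone should qualify a background, because the risk of mapping reporter shutdown is too serious. We should co-stain cords from both days, including uninduced controls, for Deadpan and count ectopic positive cells regardless of GFP. We then advance backgrounds in which both counts fall, taking a halving as a pragmatic cutoff, provided the Deadpan decline survives false-discovery correction across all 60.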